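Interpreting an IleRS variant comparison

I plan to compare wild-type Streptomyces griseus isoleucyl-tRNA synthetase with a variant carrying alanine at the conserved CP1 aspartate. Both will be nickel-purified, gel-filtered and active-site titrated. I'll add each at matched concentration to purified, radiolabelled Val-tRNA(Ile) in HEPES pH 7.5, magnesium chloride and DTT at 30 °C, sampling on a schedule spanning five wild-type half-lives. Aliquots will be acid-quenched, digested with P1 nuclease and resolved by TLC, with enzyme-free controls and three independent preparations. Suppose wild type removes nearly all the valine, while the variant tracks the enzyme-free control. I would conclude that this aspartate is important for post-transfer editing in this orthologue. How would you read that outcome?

Supplying preformed Val-tRNA(Ile) isolates the reaction of interest, because the enzyme has no need to activate or transfer valine. Pre-transfer editing therefore cannot explain the difference. Without added AMP and pyrophosphate, reversal of aminoacylation is also an unlikely route for valine loss.

The aminoacyl ester hydrolyses spontaneously at pH 7.5, but the enzyme-free control measures that background, and acid quenching preserves what remains for digestion and TLC. A largely damaged or unrecognisable substrate is unlikely, given that wild type clears nearly all of it.

A contaminating deacylase, including host IleRS, would escape the enzyme-free control. To create this result, however, it would have to accompany wild type through two purification steps in three preparations while being consistently absent from the variant. That is improbable for identically handled proteins differing by one residue.

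The strongest remaining concern is that active-site titration reports on the synthetic site, whereas editing occurs in the separate CP1 domain. The variant could titrate normally and pass gel filtration despite a locally distorted editing pocket. This would matter if the claim were that the aspartate directly performs catalysis. The proposed claim is only that it is important for editing, which holds whether it positions the substrate's amino group or maintains the pocket's shape.

Similarly, five wild-type half-lives cannot establish complete inactivity. As a rough estimate, a variant a hundred times slower would remove only about 3% of the substrate in that time and could resemble background. Such a reduction would still make the residue important.

The outcome would support the stated conclusion with high confidence: this aspartate is important for post-transfer editing of Val-tRNA(Ile) by the S. griseus enzyme. The risk of an artefact appears low, so go ahead as planned.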